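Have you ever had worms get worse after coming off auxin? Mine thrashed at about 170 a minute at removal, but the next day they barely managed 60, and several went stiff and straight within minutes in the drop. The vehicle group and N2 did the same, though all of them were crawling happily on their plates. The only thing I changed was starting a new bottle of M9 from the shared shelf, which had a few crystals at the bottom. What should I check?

The M9 is almost certainly your problem. N2 and vehicle worms failed too, and everyone crawled normally, so this isn't an auxin effect. Crystals and rapid stiffening suggest overly concentrated buffer, perhaps a 10x stock or a bottle that has evaporated. A recipe error or a contaminant such as azide is less likely.

1. Set the bottle aside, check its label and warn the others who use it.
2. Put about ten N2 each into suspect M9, fresh M9 and a tenfold dilution of the suspect bottle, and count thrashes at one and five minutes. If dilution restores swimming and the undiluted worms look shrunken, excess salt is the likely cause. Conductivity against good M9 will confirm it.
3. Make a fresh batch regardless, using 3 g KH2PO4, 6 g anhydrous Na2HPO4 and 5 g NaCl per litre. Add 1 ml of 1 M MgSO4 after autoclaving and cooling, since it precipitates if heated with the phosphate.
4. If fresh buffer also fails, use clean slides, check the temperature and try a larger volume in a covered well to prevent evaporation.

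Discard that day's counts and repeat the recovery time point, testing a few N2 in the buffer before you start. Worms still on their plates should be fine to assay, provided you record the later time.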